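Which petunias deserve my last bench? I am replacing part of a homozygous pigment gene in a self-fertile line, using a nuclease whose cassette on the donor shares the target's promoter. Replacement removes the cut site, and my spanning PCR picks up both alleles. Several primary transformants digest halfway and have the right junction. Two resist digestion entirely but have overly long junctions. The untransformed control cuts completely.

Most people pick the half-cut plants, but that pattern often comes from recombined donor sitting elsewhere or edits that miss the germline. Your shared promoter lets the donor make a convincing junction by itself. Bench the two resistant plants first, then fill up with half-cut ones. Having no intact site suggests vigorous early cutting, which favours heritable replacement, and a real event can have a long junction where one side was end joined. This is a thinly tested bet, so self them and check about twelve seedlings each for replacement homozygotes.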